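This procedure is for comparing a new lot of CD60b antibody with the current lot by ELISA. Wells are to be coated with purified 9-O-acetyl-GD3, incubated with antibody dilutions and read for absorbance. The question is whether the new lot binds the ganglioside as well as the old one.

Absorbance arises from antibody retained by whatever is in the well. With cell material, that can include proteins, as these antibodies show on pre-B leukemia blots. Here the coating is purified lipid, with no cell proteins present.

1. Prepare coated wells and solvent-only blanks, and block them alike, so the blanks measure background.
2. Titrate both lots on one plate, so they share the same conditions.
3. Subtract the matching blanks, because the remaining signal reports ganglioside binding.
4. Compare the curves, and accept the new lot if it meets the usual tolerance.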